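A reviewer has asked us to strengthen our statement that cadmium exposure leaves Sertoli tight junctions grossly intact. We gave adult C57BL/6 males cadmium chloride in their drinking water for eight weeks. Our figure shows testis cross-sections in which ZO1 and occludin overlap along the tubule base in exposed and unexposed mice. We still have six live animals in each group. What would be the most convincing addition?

Image ZO1 from the surface of whole-mount seminiferous tubules, using confocal stacks to follow each cell's border. Your present figure cannot establish even gross integrity. It shows the network from the side, and from that angle disconnected remnants can look just like healthy junctions, with both proteins still overlapping basally.

On the first day, decapsulate a fresh testis from each mouse and gently loosen the tubules in PBS. Digest away the interstitium at room temperature for 5 minutes with collagenase at 1 mg/ml, and rinse. Give the tubules 5 hours at 4°C in fixative (1% paraformaldehyde and 2 mM CaCl₂ in PBS), and rinse. Follow with 25 minutes in detergent (0.25% Triton X-100 and 0.05% Tween 20 in PBS), another rinse, and 1–2 hours in blocking buffer (5% BSA, 10% fetal bovine serum and 0.1% Tween 20 in PBS). Apply anti-ZO1 overnight at 4°C, preferably with anti-WT1 to identify Sertoli nuclei. Any other antibody, occludin included, needs checking on control tubules.

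On the second day, rinse, incubate with secondaries for 1–2 hours, rinse and mount. Scan through the junctional layer closest to the objective and build maximum-intensity projections. Stop before the opposite wall, or its lines may appear to bridge real breaks.

Unexposed tubules processed in the same batch must show a connected lattice; if they do not, troubleshoot the preparation. Examine multiple regions in every animal to allow for stage differences. You could report each mouse's proportion of completely encircled Sertoli cells, noting that this measure is unvalidated, that mild damage might escape it, and that germ cell depletion may influence it.

Divide the opposite testes among sections for claudin-11, claudin-3 and JAM1, electron microscopy for membrane contacts, and interstitial sulfo-NHS-LC-biotin injection for leakage. An unbroken ZO1 lattice would support your statement about gross organization, but it would not show that the barrier seals.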